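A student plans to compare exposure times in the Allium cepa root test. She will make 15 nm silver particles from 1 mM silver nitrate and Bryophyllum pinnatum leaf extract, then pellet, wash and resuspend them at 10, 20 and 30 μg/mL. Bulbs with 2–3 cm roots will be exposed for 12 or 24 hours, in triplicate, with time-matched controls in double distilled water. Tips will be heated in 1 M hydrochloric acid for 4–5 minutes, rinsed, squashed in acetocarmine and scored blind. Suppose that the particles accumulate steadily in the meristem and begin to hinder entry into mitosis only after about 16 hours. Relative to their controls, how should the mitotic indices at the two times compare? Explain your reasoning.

The mitotic index is a snapshot of the fraction of cells dividing, so I need to consider how quickly it responds once entry is hindered. At 12 hours, the effect has not begun. By 24 hours, it has operated for about eight hours. Onion mitosis takes roughly two to four hours, so cells already dividing will have finished, with fewer replacing them. Time-matched controls account for daily rhythms and time spent in water.

I wonder whether leftover silver nitrate could suppress division earlier. The synthesis starts with about 108 μg/mL of silver, and silver ions are toxic, so an unwashed preparation would concern me. Here, though, much of the silver is reduced, and pelleting and washing should cut the dissolved remainder by roughly a hundredfold or more. Carryover is therefore unlikely to dominate. The particles may release some ions themselves, but that would be part of how they act.

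I expect the mitotic index to be about the same as its control at 12 hours and clearly below its control at 24 hours. The decrease will probably be greater at higher concentrations, although its size cannot be predicted from the information given.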